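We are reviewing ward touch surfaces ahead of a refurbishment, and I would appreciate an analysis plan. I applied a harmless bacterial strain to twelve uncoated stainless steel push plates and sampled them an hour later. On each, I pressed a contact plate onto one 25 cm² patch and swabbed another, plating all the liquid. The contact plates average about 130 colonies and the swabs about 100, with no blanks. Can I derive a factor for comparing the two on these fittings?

Yes, an ordinary paired calibration will do. Conversion becomes hazardous on copper, where contact plates can give 100–1,000 times more colonies than swabs, probably because injured cells recover on gel but die during swabbing and elution. Your push plates are bare stainless steel, so that source of injury is absent. A modest difference like yours fits normal collection losses, such as cells remaining in the tip.

For each push plate, calculate d = log10(contact count) − log10(swab count). Average the twelve values and raise 10 to that mean to obtain your factor, which should be near 1.3. For a 95% confidence interval, take the mean ± 2.20 × SD/√12 and back-transform both ends. Plot d against each pair's average log count to see whether the ratio is steady across your range.

If it is, multiply swab counts by the factor to express them as contact equivalents, and label them as converted. Keep the area, medium and incubation the same in later sampling. You need no additional injury controls for these fittings.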